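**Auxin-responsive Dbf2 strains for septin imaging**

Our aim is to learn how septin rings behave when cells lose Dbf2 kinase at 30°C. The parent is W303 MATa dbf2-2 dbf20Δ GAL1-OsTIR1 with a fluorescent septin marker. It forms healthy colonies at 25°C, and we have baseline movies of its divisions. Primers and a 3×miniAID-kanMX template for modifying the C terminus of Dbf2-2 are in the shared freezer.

1. Install CDC14-TAB6-1 and verify its sequence before using the tagging primers. Direct tagging is lethal without galactose or auxin, because it further weakens the sole source of an essential activity. Cutting down to one repeat does not help. The dominant bypass restores growth by relaxing Cdc14's attachment to the nucleolus.
2. Integrate the triple tag and select on YPD with G418 at 25°C. Resequence dbf2-2, since recombination could remove its mutations.
3. Spot clones and the untagged bypass parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM auxin. Only tagged cells on galactose plus auxin should fail, which shows that the shutoff works despite the bypass.
4. Store independent clones and record whether wild-type CDC14 remains, so that controls can be matched.
5. Set the imaging window from a western time course, because blocked growth does not demonstrate full depletion.
6. Film new controls carrying the bypass, and score budding, DNA content and lysis. Depleted cells can still split their rings and rebud, so a uniform arrest cannot be assumed.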